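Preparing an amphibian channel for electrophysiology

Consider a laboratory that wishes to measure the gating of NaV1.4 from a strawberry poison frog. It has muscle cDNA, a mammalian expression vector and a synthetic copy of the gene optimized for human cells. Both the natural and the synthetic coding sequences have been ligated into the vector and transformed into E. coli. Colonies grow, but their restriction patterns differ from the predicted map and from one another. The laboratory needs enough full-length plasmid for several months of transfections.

Redesign the gene so that its nucleotide sequence is as far as possible from the original while its protein stays the same. Ordinary codon optimization does not pursue this goal. It selects codons for expression, and it can retain or introduce features that bacteria tolerate poorly. Repeats and cryptic promoters are plausible culprits, with deletion-bearing cells overtaking the culture. A second routine optimization may therefore fail like the first.

Begin with a trustworthy reference, obtained by sequencing PCR products from cDNA without cloning them. Work through it codon by codon, substituting the synonym with the most changed bases. Where choices are equal, take the one least like the failed synthetic gene. Methionine and tryptophan codons cannot change, whereas serine, leucine and arginine offer the most room.

Next, inspect the draft and remove new repeats, promoter-like motifs, extremes of GC content and clusters of rare codons. Rank the resulting designs by identity, which is the number of bases matching the original divided by the coding length. Since no safe threshold is established, choose the lowest practical value. Verify the translation, then order synthesis with automatic optimization disabled.

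In the meantime, it costs little to screen more colonies of the existing synthetic gene at 30 °C in a strain intended for unstable DNA. Continued rearrangement in independent clones is the signal to rely on resynthesis.

The new plasmid must remain intact through regrowth, and each transfection batch needs a digest and complete sequencing. Test function separately against mock-transfected cells, because an intact frog gene can give currents several times smaller than its human counterpart.

Support for this approach is qualitative and limited to two closely related frog genes in one vector. Many sodium channel genes propagate without it, and it is unsuitable for work on native codon usage or RNA regulation.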